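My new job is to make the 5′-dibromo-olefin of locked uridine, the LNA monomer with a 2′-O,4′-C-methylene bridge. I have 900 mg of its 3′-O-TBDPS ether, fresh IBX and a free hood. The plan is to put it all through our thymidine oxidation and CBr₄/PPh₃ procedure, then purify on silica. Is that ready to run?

I'm borrowing conditions from a flexible ring for a rigid one. Fixing a shape also fixes what lies near a reactive intermediate, and an unprotected neighbor may then intercept it.

The bridge enforces C3′-endo. That pucker is the suspected reason why 2′-fluoro- and 2′-O-methyluridine give polar dead ends here, with uracil possibly attacking the aldehyde. I can't assume the locked sugar does likewise, but I'd be risking everything on it.

I'll run two small pilots first. One follows the plan. For the other, I'll mask the 5′-hydroxyl with dimethoxytrityl, benzoylate N3 (benzoyl chloride, 1.5 equivalents, with diisopropylethylamine in pyridine), and detritylate before oxidizing. That protection gives the other two uridines about 50–55% through oxidation and olefination. If mine shares their problem, only the protected pilot should give much dibromide, and I'll benzoylate the rest.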